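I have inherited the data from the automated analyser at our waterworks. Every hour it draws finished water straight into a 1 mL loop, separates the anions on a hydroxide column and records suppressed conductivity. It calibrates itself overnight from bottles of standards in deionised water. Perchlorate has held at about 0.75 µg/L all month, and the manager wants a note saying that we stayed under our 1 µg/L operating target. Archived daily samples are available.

Perchlorate in tap water elutes on the tail of a huge peak of chloride, sulfate, nitrate and carbonate, where it is distorted and poorly integrated. Automation doesn't change that. Against clean standards, I could be reading 30–50% low, and bigger injections or lower concentrations make it worse. A steady month only shows precision, and switching to peak height won't rescue it.

Other labs have had mixed results, so I need to check this analyser. I'll measure our major anions, spike a similar perchlorate-free water at 1 and 5 µg/L, and try 500, 750 and 1000 µL. Recovery is the spiked water's response divided by that of an equal reagent-water standard. I want 85–115% with adequate sensitivity.

The number that matters most is the low spike's recovery at our present volume, since high spikes or standard additions may understate the loss. I'll divide the logged readings by it. If it were 0.6, then 0.75 would become 1.25 µg/L. Any recovery below 0.75 puts us over the target.

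If no volume works, we have too little perchlorate to dilute, so I'll pass the archived samples through barium/silver/hydrogen-form cartridges to remove sulfate, chloride and carbonate. I'll rinse with 15 mL of water, load at no more than 2 mL/min and discard the first 6 mL. The barium resin needs calcium, so I'll add calcium chloride if ours is low or unknown. I need a resolution of at least 1.3 from neighbouring peaks.

Blanks and low spikes must go through the cartridges too. Cleanup can still leave results somewhat low and may only support reporting at around 1.5 µg/L, so our target needs its own validation.

I'll confirm borderline samples by matrix-matched calibration or mass spectrometry. Meanwhile, I can't write that we passed. If the corrected values top 1 µg/L, my note will say "probable exceedance, awaiting confirmation."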